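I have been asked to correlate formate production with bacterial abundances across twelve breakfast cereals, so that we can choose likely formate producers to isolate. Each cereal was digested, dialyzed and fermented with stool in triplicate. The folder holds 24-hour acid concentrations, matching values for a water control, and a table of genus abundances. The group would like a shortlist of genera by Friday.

Before correlating anything, I need to know that my formate variable measures something the bacteria did. Cereal minus water at 24 hours would include any formate that survived dialysis. A culture could start high, lose formate and still exceed the control. I might then shortlist organisms that consume it.

My first job is therefore to find supernatants frozen right after inoculation. With those, I will subtract each vessel's initial formate from its final value, take away the corresponding change in the water control, and correlate that result with abundance. All twelve cereals need their own baselines, however alike they look. Even then I will have only net changes, so intermediate samples would help reveal early peaks.

If nobody sampled the start, I will assay stored digests, multiply each concentration by its volume fraction in the culture, and add what the medium and inoculum supplied. Remaking the digests is a weaker fallback. Carryover is too poorly characterized for me to guess its size. Without any baseline, I can report endpoint associations, but I cannot call them evidence of production.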